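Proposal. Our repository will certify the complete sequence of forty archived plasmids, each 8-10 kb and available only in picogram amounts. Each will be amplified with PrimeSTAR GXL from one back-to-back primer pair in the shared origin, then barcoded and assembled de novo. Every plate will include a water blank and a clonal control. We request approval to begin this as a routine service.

Review. The certificate covers a whole molecule, including the places where copying starts. In PCR, those places take on the sequence of the oligos, whatever the template held. About 50 bases of each origin would thus be certified without being read, and a variant affecting copy number could pass as normal. Neither control would expose this.

I recommend one change before approval, which needs no extra reactions. Choose two inward-facing primers in unique shared sequence, spanning about 130 bp with roughly 85 bp between their 3′ ends. Although the small product seems bound to take over, GXL also delivers the entire circle plus the overlap, almost as well as an outward pair does. This is unexplained, so keep to that enzyme.

Use 0.25 U of enzyme per 10 µL, 0.25 µM of each primer and 30 cycles with two-minute extensions. Purify the larger of the two bands. Each primer site occurs internally as well as at an end, so trim the terminal primers, merge the duplicated ends, and certify those sites from reads that run past the primers' 5′ ends.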